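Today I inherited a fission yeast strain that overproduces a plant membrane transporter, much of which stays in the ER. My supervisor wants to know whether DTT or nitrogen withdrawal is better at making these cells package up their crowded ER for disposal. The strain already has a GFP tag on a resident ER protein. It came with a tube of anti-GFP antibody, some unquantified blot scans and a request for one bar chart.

Most people would start by plotting free GFP / (free GFP + full-length protein), and I nearly did. But that fraction depends on digestion as well as delivery, and DTT can inhibit vacuolar proteolysis. The DTT bar could come out shorter even if DTT moved more ER. An autophagy-null control wouldn't warn me, and there is no established correction factor. I need readouts that don't involve cutting the reporter.

1. I'll split cultures into untreated, 10 mM DTT and nitrogen-free flasks, taking every measurement at 12 hours to begin with.

2. I'll blot these beside an autophagy-null strain, just to establish whether processing depends on autophagy.

3. I'll add Cpy1-mCherry to outline the vacuole lumen. Delivery will be background-corrected vacuolar GFP over whole-cell GFP, less the untreated value. This estimate is unvalidated and shifts with vacuolar pH, so I want independent support.

4. That support deserves most of my effort. I'll delete fsc1 so that autophagosomes accumulate unfused, repeat the treatments, and fix with 1% glutaraldehyde and 4% potassium permanganate. In thin-section electron micrographs, I'll count double rings, meaning autophagosomes with a membrane ring inside. I need more than 50 cells per condition, chosen by one rule, to report double rings per cell. Counting every autophagosome would mix in bulk autophagy.

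5. Appearance only suggests that the cargo is ER, so I'll also examine fsc1Δ yep1Δ. Labs disagree about how selective that deletion is. Losing double rings will reassure me only if ordinary autophagosomes remain under the same treatment.

6. I'll chart capture and delivery for this dose and time, with cleavage in its own panel. High capture with little cleavage would suggest impaired degradation without proving it.

If we move the transporter into budding yeast, I'll rely on vacuolar imaging, because DTT drives ER uptake there without autophagosomes.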